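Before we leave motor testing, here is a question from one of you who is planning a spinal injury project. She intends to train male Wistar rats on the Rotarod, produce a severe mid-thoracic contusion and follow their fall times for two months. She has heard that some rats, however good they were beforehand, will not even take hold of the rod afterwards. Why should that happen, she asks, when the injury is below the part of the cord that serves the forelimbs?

It does happen, sometimes in a third to a half of the animals, whatever their treatment. The cause is unsettled. The lesion's position makes unwillingness possible. But these rats may instead have too little trunk and hindlimb support, especially as they get heavier.

Notice that the explanations pull in opposite directions. If rats decline regardless of ability and treatment, their zeros shrink group differences. If they are the most impaired, the zeros are roughly right, and removing them exaggerates recovery. A stopwatch can't even separate them from rats that try and fall.

So fix your attempt criterion, retry allowance and analysis rule beforehand. Have a blinded observer mark forepaw grasp on every filmed trial, separately from latency. Then compare non-graspers with rats that stay on, using that week's open-field locomotor score, weight, pain signs and cage-lid grip. A match on all four, or a good retry, makes refusal likely.

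Report non-attempts by group and week, and analyze with and without their zeros. If your check points to refusal, first try treating persistent non-attempts as missing. Otherwise, keep the zeros in your main analysis.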